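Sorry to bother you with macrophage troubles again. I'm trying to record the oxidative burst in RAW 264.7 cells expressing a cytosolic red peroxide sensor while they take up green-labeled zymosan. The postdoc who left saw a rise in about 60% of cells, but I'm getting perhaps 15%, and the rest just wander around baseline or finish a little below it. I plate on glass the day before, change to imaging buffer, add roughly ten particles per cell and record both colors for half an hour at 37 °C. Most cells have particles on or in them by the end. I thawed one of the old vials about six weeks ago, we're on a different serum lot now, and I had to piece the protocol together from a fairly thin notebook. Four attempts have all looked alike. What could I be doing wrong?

My best bet is that the notebook omits opsonization or priming. RAW 264.7 cells express little Dectin-1 and often give a weak burst with plain zymosan. Incubate the particles in 50% fresh serum, not heat-inactivated, for 30 minutes at 37 °C and wash them. Prime the cells overnight with about 20 ng/mL mouse interferon gamma.

Next I'd suspect the cells, since six weeks of passaging or a new serum lot can weaken the burst. Thaw an early vial and try the old serum if any remains. A luminol plus HRP plate assay will compare all these conditions in an afternoon, with 100 nM PMA as the positive control.

You could also be missing real responses. Red sensors such as HyPerRed dim with acidification, which, like bleaching, could explain finishing below baseline. The blue light for your green channel can bleach HyPerRed enough to hide a rise if it is strong and nearly continuous, so keep those exposures brief. If the plate assay shows a burst but imaging doesn't, run the peroxide-insensitive sensor mutant alongside with identical settings. Normalize both to baseline, then divide each sensor trace by the mutant average at each time point. End each recording with 100 to 200 µM peroxide to confirm that the sensor responds, and leave pyruvate out of the buffer.

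For your next recording, spin the particles onto the cells at 300 g for a minute, image promptly and align each trace to engulfment. Trypan blue added afterwards quenches external green particles, revealing true uptake. If cytosolic signals remain weak, OxyBURST-labeled particles report from inside the phagosome.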